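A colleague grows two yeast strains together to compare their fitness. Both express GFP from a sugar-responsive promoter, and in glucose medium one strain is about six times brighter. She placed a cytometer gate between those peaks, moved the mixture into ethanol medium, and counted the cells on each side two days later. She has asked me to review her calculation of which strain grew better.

Reusing the starting gate is customary, but it assumes that changing the carbon source leaves each strain's brightness alone. If the dim strain brightens, it will be counted as its competitor even when their numbers have not changed. The same trap occurs in LysM-EGFP mice, where neutrophils and monocytes differ at rest but largely overlap in established splenic Listeria infection. Whether these yeast converge is unknown until she checks.

She should grow each strain alone in both media, so that identity is known without GFP, and measure them at the same times and settings. She should then take the ratio of their medians, put their histograms on common bins, normalize each to one, and sum the lower value in each bin. Half that sum is the best achievable error rate for an equal mixture.

If the strains separate in glucose but overlap substantially in ethanol, moving the gate cannot rescue the count. Her existing files then give only a combined population, and the fitness comparison needs an independent identifier, such as strain-specific PCR.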